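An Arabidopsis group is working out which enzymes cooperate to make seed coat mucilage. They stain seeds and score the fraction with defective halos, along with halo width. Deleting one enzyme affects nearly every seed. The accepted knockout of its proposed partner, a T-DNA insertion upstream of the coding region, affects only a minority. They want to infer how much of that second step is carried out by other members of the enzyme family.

Crediting the remaining mucilage to other enzymes would count any output from the mutated gene as redundancy. To see why, follow activity through to phenotype.

Let the candidate normally supply activity A, let its relatives supply B, and let the allele retain a fraction f. The mutant's activity is then S = fA + B. In a simple model, a halo looks normal when S exceeds a threshold T that varies among seeds.

Halo scores depend only on the sum. With B = 0 and T typically near 0.05A, a hypothetical f of 0.1 leaves most seeds normal. So does f = 0 with B = 0.1A. Scoring more seeds cannot separate these cases. Enhancement by a second mutation is also ambiguous, since weakening either the same route or a parallel one can push S below T.

The solution is to set f to zero experimentally. Delete the coding region, verify protein loss in developing seeds, and score this line with the insertion, the partner deletion and wild type. If the deletions match in penetrance and severity, the original gap requires no B. If the candidate's remains milder, test relatives in that background.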